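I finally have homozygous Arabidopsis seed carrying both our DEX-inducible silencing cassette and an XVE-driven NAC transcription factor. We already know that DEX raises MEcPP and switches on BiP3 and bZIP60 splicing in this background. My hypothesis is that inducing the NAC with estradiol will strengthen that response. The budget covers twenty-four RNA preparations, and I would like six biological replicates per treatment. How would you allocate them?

Most people would split the new line among mock, DEX, estradiol and combined treatments. That could hide the enhancement you expect. Estradiol can pull both markers down without any XVE construct and without altering silencing or MEcPP, so a real boost could look like nothing. Support for this is narrow, which is a reason to measure it directly.

Spend twelve preparations on the silencing parent now, and postpone unstressed samples. Treat both genotypes with DEX, giving six replicates of each estradiol and six its solvent, all on one schedule. An empty-vector line in the silencing background would be even better, because it also controls for XVE activation. Germinate without estradiol, which can stunt seedlings, and keep induction as brief and low in dose as reliable expression allows.

Working in Ct(reference) − Ct(marker), compute (NAC line with estradiol − NAC line with solvent) − (parent with estradiol − parent with solvent). Report this ANOVA interaction with its confidence interval. A flat NAC line beside a falling parent can indicate enhancement. Also verify similar silencing, and compare the solvent groups for leaky expression.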